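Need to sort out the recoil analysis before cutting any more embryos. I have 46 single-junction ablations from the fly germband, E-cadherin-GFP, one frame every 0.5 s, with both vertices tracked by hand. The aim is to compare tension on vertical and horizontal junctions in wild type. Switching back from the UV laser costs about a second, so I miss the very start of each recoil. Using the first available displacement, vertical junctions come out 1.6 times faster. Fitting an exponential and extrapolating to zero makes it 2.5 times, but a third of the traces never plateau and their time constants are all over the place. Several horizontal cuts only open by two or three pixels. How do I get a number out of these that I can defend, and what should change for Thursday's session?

Report mean recoil speed over one fixed interval, say the first 1.5 seconds, using the increase in vertex separation from its precut value. Your 1.6 is probably conservative, whereas 2.5 depends on poorly constrained fits. Keep small openings wherever the junction was severed, since dropping them inflates the horizontal mean. Bootstrap the ratio by embryo, and state that it reflects relative tension assuming similar drag.

For Thursday:

1. Image during ablation if possible. Otherwise, record each delay.
2. Crop for 0.2 second frames, with pixels near 0.1 µm.
3. Record ten precut frames to measure tracking noise, then 30 seconds of recoil.
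4. Alternate orientations at matched stage and laser power.

Before then, try subpixel tracking on kymographs, which may rescue those small horizontal recoils.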